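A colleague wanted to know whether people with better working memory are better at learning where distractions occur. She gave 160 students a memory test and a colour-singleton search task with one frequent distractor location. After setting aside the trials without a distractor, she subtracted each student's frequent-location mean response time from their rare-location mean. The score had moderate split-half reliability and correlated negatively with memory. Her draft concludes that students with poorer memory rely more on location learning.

The conclusion needs the trials she set aside. Students with poorer memory may be captured more strongly, leaving them more interference to suppress even if everyone learns equally well.

She should divide the correct rare-location trials into two sets. One gives suppression, S = rare − frequent, and the other gives capture, C = rare − absent. This keeps shared noise out of the scores. With memory as Y, she should report the raw correlation alongside (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)], giving intervals for both. A hierarchical model of all three conditions and memory would be better still, since noisy capture scores leave some confounding.

Her reliability also needs another look, because a few extreme students could account for nearly all of it. She should plot odd against even scores, flag squared minimum covariance determinant distances above 13.8, and repeat the reliability estimates and correlations without those students, reporting both versions.

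The learning claim must survive both checks. If adjustment removes the association, she cannot distinguish learning from distractibility.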